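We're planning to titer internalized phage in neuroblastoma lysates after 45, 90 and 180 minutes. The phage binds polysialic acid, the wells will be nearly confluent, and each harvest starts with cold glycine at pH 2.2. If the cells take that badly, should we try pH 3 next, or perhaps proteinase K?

Best answer: You're inferring entry from total recovery, and a total includes things that were merely perched outside. Epithelial researchers hit this when stray cells atop a cultured sheet take up a reporter, and flow cytometry counts them as delivery into the sheet. Your strays are receptor-bound phage, which would inflate uptake even in healthy-looking cells.

I'd try neither option. Removal of this phage can be incomplete at pH 2.2, so pH 3 is unlikely to do better, and proteases kill only part of it. Displace it with soluble polysialic acid at 1 mg/mL in medium, using three fresh five-minute incubations at 37 °C. Wash five times in PBS. At each time point, subtract the titer of cells treated identically but left unlysed. If that titer isn't small beside the lysate's, add competitor or rounds.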